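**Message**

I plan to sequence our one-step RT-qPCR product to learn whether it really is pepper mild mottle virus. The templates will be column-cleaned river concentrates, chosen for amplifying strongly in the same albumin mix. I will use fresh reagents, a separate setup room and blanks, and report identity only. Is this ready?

**Reply**

Stray amplicon is the obvious worry, but your separate room and blanks address it.

Concentrates also carry substances that weaken signals, much as a vaccine's preservative can distort an antibody test of potency. Humic residues can make viral counts low despite albumin. When counts matter, T4 gene 32 protein at 25 ng/µL may regain several cycles, though results are mixed across labs and need checking.

To mislead you, though, suppression must affect a quantity or a negative that you report. You will report neither. Your templates already yield product, and delaying its appearance won't turn an unrelated sequence into this virus. Run the usual mix, purify the product and sequence both strands.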